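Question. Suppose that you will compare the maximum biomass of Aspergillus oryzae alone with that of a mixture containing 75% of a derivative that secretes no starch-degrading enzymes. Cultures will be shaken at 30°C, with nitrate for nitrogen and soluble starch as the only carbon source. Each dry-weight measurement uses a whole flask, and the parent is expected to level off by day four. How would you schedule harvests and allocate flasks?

Model answer. Most of the mixed population relies on digestion carried out by a minority. Under those conditions growth may be slowed or may fail altogether, probably because the minority funds the enzymes while others absorb the proceeds.

The derivative will consume glucose that the parent releases from starch. A single harvest on day four could catch the mixture still growing and understate its maximum. Yet simply assuming that it will catch up could conceal a real loss.

Either outcome is possible. In Bacillus on protein, 80% non-producers can abolish measurable growth, whereas mixtures of other organisms can match pure producers in nearly twice the time, or outyield them. With the evidence so divided between labs, the schedule must test which applies to Aspergillus.

Allocate three flasks per condition to each of days four, six, eight, ten and twelve, with reserves for any culture still gaining weight. Add 25% and 50% mixtures and a second starch concentration, because the answer may depend on both. Include glucose controls, in which both strains should grow. Compare yields only when successive harvests show that each mixture has reached its own plateau.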